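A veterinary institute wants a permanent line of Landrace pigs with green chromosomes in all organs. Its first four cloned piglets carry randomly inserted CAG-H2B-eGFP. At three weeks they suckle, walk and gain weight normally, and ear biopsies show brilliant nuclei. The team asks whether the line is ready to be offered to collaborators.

**Do these observations establish that the line is healthy?**

No. Such pigs can develop lameness, tremor and ataxia at three to five months, with axonal degeneration severe enough to require euthanasia. Too much histone fusion is the leading explanation, although it is unproven.

**What should the team build instead?**

It should knock an internal ribosome entry site followed by porcine H2B-eGFP into the ACTB 3′ untranslated region, using Cas9 and a promoterless, marker-free circular donor with arms of about 1 kb. Actin keeps its coding sequence, stop codon and polyadenylation signal. After sorting fibroblasts, the team should clone from a uniformly fluorescent colony with both junctions correct and one wild-type allele. Nuclei will be about half as bright, which is plenty.

**When can animals be shared?**

Sharing should wait until the new founders and their offspring walk normally well beyond five months. Only heterozygotes should go out, as homozygotes are unassessed. The existing piglets need regular gait checks, with brain, spinal cord and muscle pathology if they become affected.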